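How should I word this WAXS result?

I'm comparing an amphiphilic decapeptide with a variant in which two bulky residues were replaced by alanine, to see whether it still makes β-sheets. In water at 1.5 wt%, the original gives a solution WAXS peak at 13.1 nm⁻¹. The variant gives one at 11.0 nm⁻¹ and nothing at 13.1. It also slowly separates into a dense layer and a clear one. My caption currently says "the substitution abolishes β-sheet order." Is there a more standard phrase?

Best answer:

Change the caption to "the variant shows different packing, possibly reflecting sheet stacking, and β-sheets are not excluded," and then get an infrared spectrum.

With d = 2π/q, your peaks correspond to 4.8 and 5.7 Å. Strands can remain 4.8 Å apart without producing that reflection, because the whole lattice determines which peaks appear. Alanine-rich sheets can also stack more closely than the textbook 8–12 Å, and your phase separation is compatible with altered packing.

Remove trifluoroacetate and measure the amide I region in D₂O, keeping concentration, acidity, counterion and age the same as for WAXS. Look for a strong, narrow band near 1620 cm⁻¹, which can coexist with a disordered component around 1650 cm⁻¹. Then check for fibrils with cryo-electron microscopy and small-angle scattering.

If both checks are positive, write "differently packed β-sheet fibrils." Keep the stacking assignment tentative, as few peptide families have been examined and testing it takes diffraction from aligned samples. If the band is missing, explore other conformations, because the 5.7 Å peak alone cannot prove β-structure.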